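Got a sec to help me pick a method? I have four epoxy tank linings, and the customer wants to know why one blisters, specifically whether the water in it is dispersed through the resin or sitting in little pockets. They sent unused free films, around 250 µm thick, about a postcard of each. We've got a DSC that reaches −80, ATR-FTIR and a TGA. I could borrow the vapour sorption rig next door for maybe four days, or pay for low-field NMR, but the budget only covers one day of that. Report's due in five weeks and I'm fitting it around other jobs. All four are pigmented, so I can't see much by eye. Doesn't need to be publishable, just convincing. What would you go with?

I'd go with DSC on soaked films, backed by weighed uptake. Water in pockets freezes and melts, while water dispersed through epoxy doesn't, and pigment won't interfere.

Cut three 2 cm squares of each lining, plus DSC discs, keeping half the film spare. Dry at 40 °C over desiccant, weigh, and start soaking in deionised water this week. Use the service temperature, or about 40 °C if that's comfortably below the wet Tg. Allow two to three weeks, weighing twice weekly. Uptake that keeps climbing after the others level off hints at pockets.

Run duplicates after one week and at the end. Blot thoroughly, seal 10 to 15 mg in hermetic pans, cool to −70 °C and reheat through Tg at 5 °C/min. Freezing near −40 °C is strong evidence of small, isolated droplets. Freezing around −15 to −25 °C could be larger pockets or surface water, so include a briefly dipped and blotted blank. Dividing the melting enthalpy by 334 J/g gives the freezable fraction of the specimen, to compare with total uptake. No peak means the water is dispersed or in pores too small to freeze. If that film is still gaining weight, soak it longer before ruling out pockets, as they may not have filled yet.

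Finally, redry the squares to correct for leaching. Use TGA to estimate pigment loading so you can compare uptake per gram of resin, and run ATR on the evaporated soak water, since soluble material points to osmotic blistering.

I'd skip the sorption rig, as four days is too short for these films and pockets often need liquid water to develop. Buy the NMR day only if DSC is ambiguous, taking presoaked samples of the bad lining and the best one. Check first for iron oxide pigments, which can spoil the measurement.

For the report, overlaid cooling curves and a bar chart of freezable and nonfreezable water should be convincing. Ask now for a blistered piece, too: if the free films all behave alike, adhesion, substrate salts or site cure become the suspects.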